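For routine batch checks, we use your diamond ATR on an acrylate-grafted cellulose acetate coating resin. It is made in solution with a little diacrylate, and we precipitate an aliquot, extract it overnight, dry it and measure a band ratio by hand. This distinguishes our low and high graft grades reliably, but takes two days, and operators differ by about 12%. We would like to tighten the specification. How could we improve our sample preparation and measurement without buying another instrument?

Start with crystal contact and manual baselines, the likeliest sources of scatter. Have each operator measure one prepared sample: if they agree, the workup is responsible instead.

Press the dried resin into smooth discs, clamp consistently and average five spots at 4 cm⁻¹ resolution and 32 scans. Automate integration with fixed baselines, ratioing a distinct acrylate band against the backbone near 1030 cm⁻¹, since the carbonyls overlap. Run a retained control each session.

For speed, try two reprecipitations from acetone and vacuum drying in a thin layer, validated against overnight extraction. Cast films improve contact further if the resin dissolves completely.

Diacrylate can make ungrafted polymer unextractable, so specify retained acrylate rather than true grafting, and track acetone insolubles alongside. If these are appreciable, dilute an aliquot with reaction solvent, centrifuge and filter before precipitating. A lower ratio suggests gel particles are inflating your usual result. Tighten the limits once you have rechecked operator agreement.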